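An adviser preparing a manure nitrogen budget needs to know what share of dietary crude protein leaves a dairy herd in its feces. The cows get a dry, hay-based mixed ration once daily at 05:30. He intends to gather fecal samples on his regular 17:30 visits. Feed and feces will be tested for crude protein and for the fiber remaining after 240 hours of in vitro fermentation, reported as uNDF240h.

Because uNDF240h is essentially indigestible, daily intake of this marker equals daily excretion. Fecal dry matter per kilogram of dry matter eaten is therefore diet marker divided by fecal marker. Multiplying by the protein ratio, with everything on a dry basis, gives:

Fecal share = (diet marker / fecal marker) × (fecal protein / diet protein)

Apparent digestibility (%) is 100 × (1 − fecal share).

The balance describes a full day, yet fecal marker cycles. It is generally lowest during the first four hours after feeding and near its highest at twelve, exactly when he visits. An inflated denominator shrinks the fecal share, so he risks overstating protein digestibility, as happens with fiber, and understating fecal nitrogen.

He should instead collect at 13:30, eight hours after feeding, on three days. Another option is to keep 17:30, add 05:30 at the next delivery, and average the two.

Support for these hours is thin. He can test them by sampling several cows every 2–3 hours around the clock, pooling equal dry weights per cow, and moving his visit if its results consistently fall on one side of the pools.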